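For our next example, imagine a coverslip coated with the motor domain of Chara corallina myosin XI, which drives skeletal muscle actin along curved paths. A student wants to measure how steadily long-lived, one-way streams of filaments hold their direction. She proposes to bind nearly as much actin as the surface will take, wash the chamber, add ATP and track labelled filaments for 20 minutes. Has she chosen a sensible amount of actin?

She has, and the reason lies in what she wants to measure. Heavy loading causes trouble in this system when you are after rotating rings. Those settle in about ten minutes at around 15 filaments per square micrometre, but at five times that coverage you wait roughly half an hour for a scattered few. Someone looking for rings could wrongly blame the motor.

Our student, however, wants one-way streams, and those are just what dominates a washed, nearly saturated surface. Thinning out her actin would encourage structures she has no use for.

So she should mix a trace of labelled filaments into the dense actin, let it bind in the absence of ATP, and wash with buffer that also lacks ATP. Then she adds ATP and records, keeping the light low so that her tracers do not bleach. An occasional ring may turn up late, and that is normal under these conditions. She should go ahead with the heavy loading she proposed.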